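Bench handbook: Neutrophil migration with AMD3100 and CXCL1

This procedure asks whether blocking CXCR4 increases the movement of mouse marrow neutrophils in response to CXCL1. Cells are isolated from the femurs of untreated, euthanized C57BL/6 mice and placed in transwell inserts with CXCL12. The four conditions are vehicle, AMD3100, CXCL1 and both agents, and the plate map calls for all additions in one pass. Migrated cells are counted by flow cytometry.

1. Confirm that only isolated cells are treated. Simultaneous AMD3100 (5 mg/kg) and intravenous CXCL1 (40 µg/kg) can kill living mice. Evidence is limited and mixed across labs, so animal users should pilot giving AMD3100 20 minutes ahead. Here, no animal is dosed.
2. Add AMD3100 above the membrane and CXCL1 below it in one pass, because that precaution does not apply to plates.
3. Match vehicle volumes and incubation times so that wells are comparable.
4. Divide migrated neutrophils by input neutrophils to correct for loading.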